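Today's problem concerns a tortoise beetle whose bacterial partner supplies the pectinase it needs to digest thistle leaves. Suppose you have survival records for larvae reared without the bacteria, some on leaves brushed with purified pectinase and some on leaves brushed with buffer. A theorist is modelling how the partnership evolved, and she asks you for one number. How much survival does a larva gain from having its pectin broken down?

A quick subtraction of buffer survival from enzyme survival would probably give her too large a number, and her model would overvalue digestion. Remember that pectinase is also food. These larvae can barely reach the protein inside leaf cells, so even a trace on the surface may keep some alive.

Before answering, repeat the rearing with four groups: buffer, active pectinase, boiled pectinase and serum albumin. Match the protein masses, use one wetting agent throughout, and confirm that boiling abolished activity. Expect the last two groups to land between the first two. Without a pilot, place them halfway and choose your sample size for that half gap, which takes roughly four times as many larvae per group.

Fit a Cox model that accounts for cages, and base her number on active versus boiled enzyme. Albumin versus buffer tells her separately what a little edible protein is worth. Evidence for this feeding effect is narrow, so let your own albumin group establish its size in this beetle.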